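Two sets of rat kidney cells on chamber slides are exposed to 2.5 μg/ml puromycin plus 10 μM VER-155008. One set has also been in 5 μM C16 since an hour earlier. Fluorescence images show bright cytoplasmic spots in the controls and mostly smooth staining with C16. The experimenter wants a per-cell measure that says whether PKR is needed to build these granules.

Start with what makes a spot. In the proposed model, mRNA leaving polysomes condenses when it exceeds the capacity of cytoplasmic proteins to keep it soluble. Call the released amount R and the capacity P. Granules then depend on R − P, so their absence could mean either smaller R or larger P. Counting spots cannot separate these.

Signaling arguments address R. However, C16, like actinomycin D, brings nuclear HuR and TIA-1 into the cytoplasm, plausibly raising P. This would explain why an hour at 5 μM can block even HRI-driven arsenite granules with eIF2α phosphorylation undiminished.

We therefore need an indicator for P. Relocation dims the nucleus and brightens the cytoplasm, so H = mean nuclear HuR / mean cytoplasmic HuR falls below vehicle. Measure H with and without stress.

Condensed material is brightness above background summed over spots, giving G = total granule area × (mean granule intensity − surrounding intensity), using endogenous YB-1.

Plot G against H across doses, measuring phospho-eIF2α alongside. If G and H fall together, PKR's role remains unresolved until tested genetically. The model itself has only correlative support.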